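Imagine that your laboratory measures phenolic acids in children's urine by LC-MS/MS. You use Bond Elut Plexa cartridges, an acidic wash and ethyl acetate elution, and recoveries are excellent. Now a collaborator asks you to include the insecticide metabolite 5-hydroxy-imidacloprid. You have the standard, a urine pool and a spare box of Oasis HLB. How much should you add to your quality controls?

You cannot say until you have compared the cartridges. Plexa may lose most of this polar neutral, while HLB can recover it fully. But switch blindly, and some of your phenolic acids could fall to around a tenth. These are rough expectations from scant data, so try every analyte on both sorbents. Alongside blanks, spike three portions of urine before extraction and three extracts afterwards. The first area divided by the second is your recovery. Pick the sorbent that serves your most demanding analytes, give the losers labeled standards, and only then decide how much to spike.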